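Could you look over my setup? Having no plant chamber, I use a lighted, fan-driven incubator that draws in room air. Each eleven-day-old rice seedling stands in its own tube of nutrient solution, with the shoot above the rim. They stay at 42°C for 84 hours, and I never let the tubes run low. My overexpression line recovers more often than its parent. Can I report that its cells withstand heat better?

Not yet. Shoots in hot, dry air can transpire faster than roots deliver water and die of dehydration above a full tube. Your line may simply dry more slowly.

Repeat with both genotypes in moderate and near-saturated humidity, using clear humidified enclosures and confirming 42°C inside each. Expect more survivors in humid air, even with less evaporative cooling. Choose a duration that leaves both survivors and deaths, then compare the genotype gaps. Shrinkage in humid air implicates water retention, while a remaining advantage suggests additional protection. The supporting evidence is narrow, so check leaf water content and temperature too.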